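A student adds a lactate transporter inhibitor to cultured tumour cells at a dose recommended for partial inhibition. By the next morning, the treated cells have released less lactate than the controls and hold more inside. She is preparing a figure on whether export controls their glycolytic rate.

Neither permeability nor intracellular pH was measured.

1. Why does pH matter? Slight cytoplasmic acidification, from drug or spent medium, slows glycolysis and imitates an export bottleneck.

2. Must weaker transport reduce output? No. Accumulating lactate can restore efflux, as in pancreatic cancer lines. Findings vary, however: breast cancer and osteosarcoma output can remain depressed, and lactate inhibits mouse T-cell glycolysis.

3. How should she check her cells? She should measure permeability by lactate washout and plot sustained output against it, monitoring intracellular pH. Proportional decline at steady pH supports export limitation.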